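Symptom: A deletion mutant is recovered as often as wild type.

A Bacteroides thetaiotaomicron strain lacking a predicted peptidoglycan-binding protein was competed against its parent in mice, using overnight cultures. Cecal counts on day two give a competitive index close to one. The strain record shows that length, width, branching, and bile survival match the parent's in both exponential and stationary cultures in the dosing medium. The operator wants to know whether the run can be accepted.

Some envelope mutants are abnormal only while growing, so a stationary inoculum can understate their colonization defect. That concern is greatest when shape or stress tolerance changes with growth phase. Here the record shows a match to the parent in both phases, in the relevant medium. There is no sign of a weakness for overnight culture to conceal, so proceed with the standard analysis.

1. Confirm that input and output plates were countable and that the strains were clearly distinguished.

2. For each mouse, divide the cecal mutant-to-parent ratio by the ratio plated from the dose.

3. Take logs, calculate the mean and its confidence interval, and convert back to the original scale.

4. Accept the result if the interval lies close around one. A wide interval means that the estimate needs more replication.

Record that the deletion had little effect on cecal colonization at day two in this model, and state that the inocula were in stationary phase. Nothing in these data calls for more animals to test growing cells.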